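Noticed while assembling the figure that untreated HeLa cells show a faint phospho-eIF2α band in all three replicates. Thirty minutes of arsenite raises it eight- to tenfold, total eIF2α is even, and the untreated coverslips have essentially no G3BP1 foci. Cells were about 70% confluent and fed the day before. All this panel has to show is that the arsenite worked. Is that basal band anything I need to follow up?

No, a faint phospho-eIF2α band is normal in untreated HeLa cells, because the eIF2α kinases have some activity even in healthy cultures. An eight- to tenfold rise over even total eIF2α shows that the arsenite worked, and the lack of G3BP1 foci fits with unstressed controls.

Keep the basal band visible in the exposure you choose, plot phospho over total relative to untreated for the three replicates, and carry on with the figure.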